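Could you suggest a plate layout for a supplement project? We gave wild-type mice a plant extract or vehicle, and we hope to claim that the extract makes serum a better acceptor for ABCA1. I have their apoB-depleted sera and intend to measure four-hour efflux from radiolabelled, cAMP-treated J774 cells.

Give half your wells to untreated cells. With mouse serum, expect ABCA1 to supply only about 1 percentage point of a 10-12% total, far less than human serum would suggest. Even doubling that component would barely move your readout.

Run each serum in at least triplicate with and without cAMP, subtract each condition's serum-free blank, and take treated minus untreated efflux. Compare these differences between groups, counting mice as replicates and retaining negative values. The expected size rests on limited evidence, so check it in a pilot.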